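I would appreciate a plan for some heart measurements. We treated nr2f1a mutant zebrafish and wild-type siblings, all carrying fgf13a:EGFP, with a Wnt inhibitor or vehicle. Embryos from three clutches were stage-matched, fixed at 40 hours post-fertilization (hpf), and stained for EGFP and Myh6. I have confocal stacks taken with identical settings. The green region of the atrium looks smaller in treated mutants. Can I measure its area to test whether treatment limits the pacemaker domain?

Your embryos were fixed at 40 hpf, before epicardial cells have colonized the heart. Area becomes misleading with this reporter when labelled epicardial cells collect on and within the atrial wall, as they do in nr2f1a;isl1 mutants by 96 hpf. Your hearts have no such layer yet. Go ahead with the area measurement, for which you need no epicardial reporter cross or lineage tracing.

1. Code the files so that the scorer cannot see genotype or treatment. Remove damaged hearts and incomplete stacks by rules chosen beforehand.
2. Project every stack in the same way, checking that the hearts are similarly oriented and the signal is not saturated.
3. Outline the atrium using Myh6. Keep your usual anatomical boundaries, leaving the atrioventricular canal and the inflow tissue beyond the atrium outside the outline.
4. Subtract background, choose one EGFP threshold from the vehicle controls, and apply it to every image.
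5. Record green area inside the outline and total atrial area. Calculate the domain fraction as green area divided by atrial area. Report both the absolute area and the fraction, since a smaller chamber could otherwise pass for a specific effect on the domain.
6. Treat each embryo as one observation. Fit genotype, treatment and their interaction, with clutch as a blocking factor. The treated-versus-vehicle contrast in mutants answers your main question, while the interaction tests whether mutants respond differently from siblings.
7. Plot the individual hearts by clutch, and give the estimated differences with confidence intervals.

If both area and fraction fall consistently across clutches, you can report that treatment reduces the pacemaker reporter domain in mutants at 40 hpf. If area falls while the fraction holds steady, describe a domain that has shrunk in proportion to the atrium.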